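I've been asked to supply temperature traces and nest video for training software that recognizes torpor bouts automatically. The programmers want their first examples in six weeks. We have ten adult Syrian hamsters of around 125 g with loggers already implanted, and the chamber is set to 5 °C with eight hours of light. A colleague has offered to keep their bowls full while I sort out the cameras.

Full bowls could leave me waiting three months, because food shortage is a major hibernation trigger in this species. I'll allow three weeks of fed cold acclimation, which seems necessary for sustained cycling, and confirm weights of 115–135 g. Then I'll remove hoards and give 10 g, 5 g and thereafter 3 g daily, with water always available. Torpor should follow about ten days into restriction, though I'll verify that single-laboratory timing against our loggers. Since failed arousals can kill, I first need explicit approval, rescue limits and daily breathing checks.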